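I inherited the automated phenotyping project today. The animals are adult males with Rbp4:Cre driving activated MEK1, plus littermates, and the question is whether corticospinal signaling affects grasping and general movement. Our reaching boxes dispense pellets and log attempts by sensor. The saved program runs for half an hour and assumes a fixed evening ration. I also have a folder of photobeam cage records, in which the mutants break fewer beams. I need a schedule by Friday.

Before scheduling anything, I have to consider where else this Cre acts. It recombines in liver, so I should expect oversized livers with activated MEK1. I'll confirm recombination and relative liver weight in a few animals.

That rules out the evening ration. Ordinary mild dieting can be fatal in this cross, and the scale could reassure me falsely if a heavy liver conceals lost muscle. Why the deaths occur, and how often, is unsettled.

I'll give everyone a week of sucrose pellets at home, two days to get used to the boxes, and two days of shaping. Chow comes out two hours before the day's only session and goes straight back afterward. I'll cut the program to five minutes to keep motivation high. If healthy mice barely reach, I can stretch the fast toward four hours, equally across genotypes. I'll assess body condition daily, and any decline means food back and a call to the vet.

The beam counts share the weakness of open-field distance, since an unwell mouse may simply move less. I'll label them lower spontaneous activity, possibly hepatic, and add rotarod. Blaming layer V would take a manipulation confined to brain.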